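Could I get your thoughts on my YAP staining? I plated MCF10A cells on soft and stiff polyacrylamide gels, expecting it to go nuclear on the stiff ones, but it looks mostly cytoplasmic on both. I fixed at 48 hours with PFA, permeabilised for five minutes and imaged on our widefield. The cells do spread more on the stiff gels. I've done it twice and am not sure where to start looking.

I'd suspect cell density first, since MCF10A contacts formed over 48 hours can override stiffness.

1. Check isolated cells in your existing stiff gel images. If their YAP is nuclear, reseed at 2,000 to 5,000 cells/cm² and fix at 24 hours.
2. Stain sparse cells on glass, where YAP should be strongly nuclear. If it isn't, use 0.5% Triton for 10 to 15 minutes, then try another antibody, such as 63.7.
3. If only glass works, check stiffness and coating. Aim for roughly 0.5 to 1 kPa versus 20 to 40 kPa, as spreading can increase before YAP shifts.
4. Widefield haze can hide differences, so try confocal and measure the ratio of nuclear to adjacent cytoplasmic signal.

Keep feeding times matched, since fresh serum and EGF also move YAP.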